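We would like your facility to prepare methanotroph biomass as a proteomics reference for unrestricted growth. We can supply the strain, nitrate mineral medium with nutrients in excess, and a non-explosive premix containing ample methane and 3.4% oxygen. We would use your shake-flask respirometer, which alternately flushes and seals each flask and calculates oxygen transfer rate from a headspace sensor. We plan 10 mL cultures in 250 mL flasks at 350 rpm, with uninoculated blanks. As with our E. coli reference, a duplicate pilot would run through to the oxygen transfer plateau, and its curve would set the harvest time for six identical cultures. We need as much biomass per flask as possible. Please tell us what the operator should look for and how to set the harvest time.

The harvest rule depends on what the plateau means in your flasks. With nutrients in excess and gas continually replenished, substrate exhaustion is an unlikely cause, and it would usually make respiration fall. A flat oxygen transfer rate more probably means that cells are consuming oxygen as fast as shaking can deliver it. Biomass would keep increasing, but with an oxygen-limited proteome.

Your small volume and fast shaking help, yet 3.4% oxygen gives only about a sixth of the transfer capacity of air. Methanotrophs also spend oxygen directly on oxidising methane, besides respiring it, so that ceiling will arrive at a modest density. Methane limitation is less plausible given your ample supply.

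Could the measurement itself starve them? Sealing traps roughly 0.3 mmol of oxygen. Assuming a transfer rate of 10 mmol per litre per hour, a five-minute closure uses under 3% of that, so ordinary cycles should do little harm. Flushing also strips carbon dioxide, which some methanotrophs need for assimilation. That could lengthen the lag, but the pilot shares that treatment, and following each flask's own trace will accommodate variable lags.

The remaining question is how close to the plateau you can go. Dissolved oxygen starts at only about 40 micromolar and falls roughly in proportion as uptake approaches the ceiling. At half the plateau rate about 20 micromolar remains, and at nine tenths only about four. I do not know your strain's oxygen affinity, but methane oxidation could slow, and protein expression shift, before the curve visibly flattens. Blanks cannot reveal this.

Please run the duplicate pilot to the plateau, and have the operator plot the logarithm of oxygen transfer rate against time to find where it first bends away from a straight line. We should then harvest and promptly chill each production flask when it reaches about three quarters of the rate at that bend, whatever the clock says. That margin is a judgement, but I am confident that plateau biomass would be the wrong reference. If the yield falls short, pool more flasks.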